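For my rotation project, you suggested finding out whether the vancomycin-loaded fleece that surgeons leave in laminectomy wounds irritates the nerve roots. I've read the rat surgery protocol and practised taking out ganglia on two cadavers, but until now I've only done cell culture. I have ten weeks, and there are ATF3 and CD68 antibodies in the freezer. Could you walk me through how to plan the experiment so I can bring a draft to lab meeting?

Build the draft around two questions: does plain fleece injure or inflame roots more than surgery alone, and does vancomycin add to that?

1. Confirm this week that the animal approval covers you and the implants. Ask an experienced surgeon to operate, since beginner's trauma raises both markers.

2. Compare laminectomy alone, saline fleece and vancomycin fleece, with about six randomised rats each as a pilot. Collagen fleece may itself draw macrophages into nearby roots and ganglia, which you could mistake for a surgical effect without the first group. Standardise fleece size and placement, and match the clinical drug loading per area.

3. In weeks 1 to 3, practise dissection and sectioning, and titrate both antibodies. Borrow nerve-injured ganglia as an ATF3 positive control and spleen for CD68.

4. Operate in weeks 4 and 5, mixing groups across days. At day 7, perfuse with 4% paraformaldehyde and collect the exposed roots, fleece attached, and their ganglia. Trace each root, because its ganglion can lie well caudal to the laminectomy.

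5. In weeks 5 to 7, postfix each harvest for two hours, sink in 30% sucrose, cut at 12 µm and stain, adding NeuN and DAPI.

6. In weeks 8 and 9, working blind, measure percentage ATF3-positive neurons and count CD68-positive cells per area in both root and ganglion, averaging about five spaced sections into one value per rat for each measure. Interpret the markers separately, since groups with similar ATF3 can differ in macrophages. Keep week 10 spare.

If approval would take too long, test fleece eluates on cultured ganglion neurons, measuring survival and neurite length.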